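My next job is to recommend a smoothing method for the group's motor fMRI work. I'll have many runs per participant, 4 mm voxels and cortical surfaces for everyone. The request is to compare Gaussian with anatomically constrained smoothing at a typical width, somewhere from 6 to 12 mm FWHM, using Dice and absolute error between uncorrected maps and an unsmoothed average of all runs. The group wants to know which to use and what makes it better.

I can predict the requested comparison: the constrained smoother will come closer to the average. But on these scores, at these widths, both do worse than no smoothing. If I compare only the two, I'll mistake losing less for gaining something. So my first step is an unsmoothed arm, plus 3, 6, 9 and 12 mm for each method.

Next I need a fairer reference. An average containing the scored run shares its noise, and that might favor whichever method smooths least. I'll leave each run out in turn and average the rest.

For Dice, I'll divide twice the overlap by the sum of the two active voxel counts. For error, I'll average the absolute voxelwise differences. I'll record correlation too, since it improves at 3–6 mm, and shifted z-values can hurt the other scores even as it rises. Dice will decide, because we care about where activation lies. Inference will use permutations, as I doubt random-field assumptions hold for constrained smoothing.

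That still won't tell me what makes one method better. Cutting connections across the white and pial surfaces leaves fewer voxels to average, especially with voxels this large, so equal FWHM gives unequal smoothing. I can't yet say how much of the lead comes from that and how much from reduced leakage.

To separate them, I'll generate white noise on each participant's grid, smooth it both ways at one FWHM, and compare the variance remaining in gray matter. Similar variances mean FWHM matching is adequate. If the constrained variance is higher, I'll narrow the Gaussian until they agree and rescore on held-out runs. Spatial correlation in real noise makes this only an approximate match.

If the lead goes away, I'll attribute it to smoothing less and recommend the narrower Gaussian or no smoothing, whichever has better Dice. If it stays, I'll credit anatomy and recommend constrained smoothing wherever it also beats the unsmoothed arm.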